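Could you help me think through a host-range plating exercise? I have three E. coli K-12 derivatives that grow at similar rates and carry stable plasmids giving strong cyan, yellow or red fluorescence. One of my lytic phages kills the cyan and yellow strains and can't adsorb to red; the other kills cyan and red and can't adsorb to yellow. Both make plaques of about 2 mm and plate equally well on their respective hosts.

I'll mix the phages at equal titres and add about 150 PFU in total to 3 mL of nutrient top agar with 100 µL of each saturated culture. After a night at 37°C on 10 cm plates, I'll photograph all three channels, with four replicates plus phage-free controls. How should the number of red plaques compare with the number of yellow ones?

I imagine being a red cell as the agar sets. I leave stationary phase and start dividing alongside my cyan and yellow neighbours. If the first phage lands nearby, they lyse, but it cannot attach to me, so I keep growing and have the night to mature my fluorescent protein. My patch becomes a red plaque, turbid in ordinary light. A yellow cell experiences the same thing with the other phage. Each phage can use two thirds of the lawn, and neither is soaked up by the resistant strain.

Are there enough of us to colour a plaque? My 100 µL supplies roughly 100 million cells or more, putting tens of thousands within each 2 mm circle before growth. We would need to be orders of magnitude scarcer to look grainy, and the loss of the other two colours also marks my patch.

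Could the other phage reach me too? Where unlike plaques overlap, all three strains die, but plaques cover only roughly 6–8% of the plate. The occasional dark overlaps affect both colours equally.

I expect red and yellow plaques in a ratio of about 1:1, around 75 of each per plate, with counting scatter of roughly nine per colour.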